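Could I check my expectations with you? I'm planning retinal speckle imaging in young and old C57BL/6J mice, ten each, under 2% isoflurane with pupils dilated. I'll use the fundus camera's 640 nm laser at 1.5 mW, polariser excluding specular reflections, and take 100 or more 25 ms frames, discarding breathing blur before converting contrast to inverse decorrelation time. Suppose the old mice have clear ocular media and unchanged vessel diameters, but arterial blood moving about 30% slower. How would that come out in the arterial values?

The obvious reading is that inverse decorrelation time scales roughly with red cell speed, so the old arteries should read about 30% lower. Your 25 ms exposure is much longer than arterial decorrelation times, so contrast squared varies roughly inversely with speed, making the contrast itself about 20% higher.

Could the signal instead reflect light bouncing off vessel walls, or being absorbed by blood? Contrast is the standard deviation divided by the mean, so simple dimming cancels out, and haemoglobin absorbs fairly weakly at 640 nm anyway. The polariser removes most of the wall glint. Some static scattering will remain and could compress the difference somewhat, but to erase or mimic it, the optics would have to differ substantially with age. With clear media, equal diameters and the same illumination, there is little reason for that.

So the first reading holds. Expect lower arterial inverse decorrelation times in the old mice, at roughly 0.7 of the young values or slightly above, as a relative measure of their slower blood.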